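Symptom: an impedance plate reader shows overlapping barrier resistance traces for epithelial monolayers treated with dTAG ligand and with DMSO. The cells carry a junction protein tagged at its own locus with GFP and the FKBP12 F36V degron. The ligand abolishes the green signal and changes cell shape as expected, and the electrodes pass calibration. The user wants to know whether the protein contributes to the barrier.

Possible cause: the fusion may be too weak to support the barrier even in DMSO. The control then already resembles a knockdown, and degradation adds little. Loss of fluorescence shows only that the protein is removed, and cell shape may need less of its activity than a tight barrier does.

Check: run untagged parental cells and tagged cells on the same plate, with and without ligand, in at least three biological replicates. Calculate the tagging cost as 1 − (tagged DMSO resistance/untreated parental resistance). Confirm that the ligand does not affect the parent.

Fix: if the cost is substantial, do not report the protein as dispensable. Rebuild without GFP, keeping only a linker, the degron and HA, and make this your default for ligand-versus-DMSO comparisons. Select with a separately expressed drug marker, genotype clones and verify degradation by HA immunoblot.

Limits: the evidence implicating size is slim, so repeat the check on the new line. If it also fails, relocate the tag or use an independent perturbation. A GFP line that matches its parent needs no rebuilding.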